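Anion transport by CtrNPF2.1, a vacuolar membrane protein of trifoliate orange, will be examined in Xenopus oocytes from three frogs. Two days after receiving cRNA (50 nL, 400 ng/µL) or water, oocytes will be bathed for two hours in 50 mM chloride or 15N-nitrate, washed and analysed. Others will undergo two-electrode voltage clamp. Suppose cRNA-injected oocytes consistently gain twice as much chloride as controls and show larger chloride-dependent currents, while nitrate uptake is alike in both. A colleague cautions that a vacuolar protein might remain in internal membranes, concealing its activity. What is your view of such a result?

Let's follow the protein through its two days in the oocyte. It is made in the endoplasmic reticulum, in a cell with no plant vacuole to send it to. Some may stay inside, but tonoplast proteins often reach the oocyte surface when strongly expressed. For retention to conceal activity, so little would have to arrive that injected oocytes behaved like controls. Instead we have doubled chloride gain and extra chloride-dependent current, which the clamp measures across the surface membrane. Retention could shrink the signal, but it has not hidden it. Nor would it selectively hide nitrate transport, because the same surface molecules meet both anions.

Now we take the oocyte's view. It has been injected, made to produce a foreign protein and left in a test bath for two hours. Could it become leaky or open its own anion channels? That can happen, but a general leak should admit nitrate too, and its prominent calcium-activated chloride channels pass nitrate at least as readily as chloride. A response large enough to double chloride gain should therefore also raise nitrate uptake, which we don't see. The clamp also finds the effect in separate oocytes that have skipped the long soak and wash, so those steps are unlikely to explain it.

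We should take the result as good evidence that CtrNPF2.1 supports electrogenic chloride transport, with no detectable nitrate uptake under these conditions. The colleague's caution would have mattered had both assays been negative. A tagged protein could confirm surface localization, but the interpretation need not wait for it. The direction and rate of transport in the plant remain separate questions, since the tonoplast has its own voltage and ion gradients.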